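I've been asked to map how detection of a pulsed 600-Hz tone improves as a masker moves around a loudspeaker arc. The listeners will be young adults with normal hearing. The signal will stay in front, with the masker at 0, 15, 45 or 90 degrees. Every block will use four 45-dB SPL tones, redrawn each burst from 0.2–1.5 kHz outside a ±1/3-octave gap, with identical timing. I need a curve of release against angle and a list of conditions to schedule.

I'll measure one co-located baseline for each listener and subtract each separated threshold from it. Release at 45 degrees, for instance, is the threshold at 0 degrees minus the threshold at 45.

Could anything here require a second baseline? I'd need one if the frequency range changed. With sparse random tones like these, thresholds average about 20 dB higher for three octaves around the signal than for six, although density arithmetic suggests only about 4 dB. Borrowing a broadband baseline for a narrow masker would then distort the release, and I'd need to interleave the ranges and leave extra headroom.

But all my blocks draw from 0.2–1.5 kHz, with the same count, level and timing. Only location varies, so the 0-degree condition is the right reference for every angle.

I'll start the staircases where the signal is clearly audible and mix the order of angles. I'll also measure thresholds in quiet, so I can see whether anyone reaches the floor. The schedule is quiet plus four angles, with a single baseline serving the whole curve.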